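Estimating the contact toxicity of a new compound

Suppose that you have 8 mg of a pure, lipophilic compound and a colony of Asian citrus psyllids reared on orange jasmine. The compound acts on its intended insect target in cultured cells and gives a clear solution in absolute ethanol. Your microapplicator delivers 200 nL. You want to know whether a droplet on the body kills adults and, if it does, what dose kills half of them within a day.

The most important choice is to put 0.01% Tween-80, a nonionic surfactant, in every dose and control. Plain ethanol seems sufficient because the compound dissolves, but dissolving it does not ensure delivery through a waxy cuticle. Without surfactant, potency can be understated tenfold or more, and a useful compound may kill nothing. Better spreading and uptake are the probable explanation.

1. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol. Dilute this 1% stock hundredfold in ethanol to make the vehicle.
2. Dissolve the compound in the vehicle. Dose in ng divided by droplet volume in nL gives concentration in mg/mL, so a 300 ng dose needs 1.5 mg/mL.
3. Make threefold dilutions in the same vehicle, keeping surfactant constant, to give 300, 100, 33, 11 and 3.7 ng. Recenter the series after a pilot.
4. Chill the adults and place 200 nL on each abdomen. Treat about ten per dose in each of three cohorts, with controls receiving the complete vehicle.
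5. Count deaths at 24 hours. Control mortality should be below 10%. Calculate corrected mortality as (T − C)/(1 − C), where T and C are the treated and control proportions dead.
6. Fit the dose–response curve and report the LD50 together with the vehicle.

Before declaring the compound inactive, test equal doses with and without surfactant, each against its own control. Killing that appears only with surfactant shows that formulation was limiting. If neither works, proceed to other adjuvants or solvents, larger doses, synergists or injection. Be cautious about choosing doses from published solvent-only values, which may be far too high.

The size of this effect is known for very few compounds, and 0.01% is a workable level that has not been optimized. The same paired test will show the benefit and tolerance in your own system.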